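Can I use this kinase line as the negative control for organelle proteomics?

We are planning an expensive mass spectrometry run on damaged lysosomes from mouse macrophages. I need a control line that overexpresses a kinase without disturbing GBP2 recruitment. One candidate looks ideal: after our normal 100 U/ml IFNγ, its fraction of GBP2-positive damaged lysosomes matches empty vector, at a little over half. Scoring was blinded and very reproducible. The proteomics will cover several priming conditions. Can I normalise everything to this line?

Best answer: You don't yet know that this line is neutral. If it does reduce recruitment, normalising to it will distort your ratios, especially in weakly primed samples.

Strong priming can hide a regulator's effect, possibly by producing more target than it can modify. Also, a lysosome can lose most of its GBP2 and remain positive. Having only about half positive is no protection, since the fraction can plateau well below 100%. Blinding and reproducibility address neither issue.

Do the following first. The low doses and the intensity readout matter most.

1. Give control cells 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml IFNγ for 24 hours, then measure GBP2 abundance and loading.
2. Take doses from the ascending part of the loading curve, including the lowest with trustworthy signal. Retain 100 U/ml for reference.
3. At each dose, run active kinase, an inactive mutant and empty vector, and verify similar GBP2 expression.
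4. Identify damaged lysosomes with an independent marker such as galectin-3. Starting with 20–40 per condition per experiment, measure background-subtracted GBP2 intensity at a fixed exposure without saturated pixels. Plot the distributions beside your percentages.
5. Compute 1 − (mean active intensity / mean control intensity) for every dose and experiment, and estimate confidence intervals across experiments.
6. Test GBP2 phosphorylation directly, validating any phosphospecific antibody in GBP2-deficient cells. Modification can show up even where loading looks normal. If you have a known partial inhibitor, use it to confirm sensitivity.

A reduction that needs catalytic activity and shrinks with stronger priming points to masking, and you should choose another control. Unchanged intensity across the responsive range is good grounds for using this one.

The evidence behind this advice is narrow and concerns parasite vacuoles in fibroblasts, so let step 1 define your window. You could skip titration if you only used 100 U/ml, although you would still need intensities.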